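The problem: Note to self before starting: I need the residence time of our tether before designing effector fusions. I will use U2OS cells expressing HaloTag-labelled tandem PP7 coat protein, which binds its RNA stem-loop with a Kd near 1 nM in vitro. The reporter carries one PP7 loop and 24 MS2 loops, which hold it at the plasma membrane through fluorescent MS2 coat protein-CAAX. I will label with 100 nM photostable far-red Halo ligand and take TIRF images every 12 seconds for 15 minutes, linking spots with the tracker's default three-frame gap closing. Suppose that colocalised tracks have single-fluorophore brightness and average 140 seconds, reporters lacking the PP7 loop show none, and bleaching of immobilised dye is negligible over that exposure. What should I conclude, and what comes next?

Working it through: A 140-second dwell looks believable. With a Kd of 1 nM and an association rate of a million to ten million per molar per second, you would expect roughly 100 to 1,000 seconds. But let's ask what actually starts and ends a track.

Bleaching is negligible, so that isn't setting the time. The loopless reporter rules out nonspecific sticking, and single-fluorophore brightness argues against aggregates or clustered reporters. None of these shows that the same protein occupies the loop throughout.

Suppose free coat protein is around 100 nM, a guess that is modest for an expressed construct. At those association rates, an empty loop refills in one to ten seconds. You look every 12 seconds, and gap closing forgives absences of about 36 seconds. Meanwhile, 100 nM Halo ligand probably labels most of the protein. The replacement would therefore usually be fluorescent, equally bright and on the same anchored RNA, and the tracker would join the two visits. Turning off gap closing would not cure this, because many exchanges would finish between frames.

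Why would tracks end at all, then? An unlabelled protein might arrive, or the RNA might leave or be lost by the tracker. If 90% of the protein is labelled, a true residence of 14 seconds gives runs of about ten occupants, lasting 140 seconds. Your result fits both that and a stable tether, which could behave very differently for an effector needing sustained contact.

For now, conclude that binding is loop-specific and that labelled occupancy lasts about 140 seconds. I think hidden exchange is a substantial risk, though these data cannot show it happened.

Next, repeat at the same expression level with ligand titrated down until only a few percent of the protein is labelled, so replacements are almost always dark. Image every second or two, counting a departure only when the MS2 spot remains and treating lost RNAs as censored. If the dwell stays near 140 seconds, design around it. If it shortens, the sparse-label value is the residence time to use for your fusions.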